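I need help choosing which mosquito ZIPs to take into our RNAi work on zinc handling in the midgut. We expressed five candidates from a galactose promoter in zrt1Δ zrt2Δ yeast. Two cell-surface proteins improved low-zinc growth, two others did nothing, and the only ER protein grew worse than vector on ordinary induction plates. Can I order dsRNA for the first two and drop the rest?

Your one growth-inhibiting candidate is an ER protein, so it may be releasing enough zinc into the cytosol to harm even this host. Keep it listed as unresolved. Spot it beside vector on galactose with and without 20 µM TPEN, a cell-permeable chelator, using less if vector suffers. If the candidate's own growth improves, shortlist it as consistent with zinc transport, because chelation should not cure expression burden. Worsening on extra zinc would be ambiguous, since unrelated stresses add up. Precedent is thin, so check that zinc add-back reverses any rescue.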